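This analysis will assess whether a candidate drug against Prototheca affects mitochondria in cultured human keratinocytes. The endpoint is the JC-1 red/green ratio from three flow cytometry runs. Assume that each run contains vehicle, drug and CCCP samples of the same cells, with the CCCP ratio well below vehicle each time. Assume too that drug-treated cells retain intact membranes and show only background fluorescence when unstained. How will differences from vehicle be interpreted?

The CCCP samples fall below vehicle in every run, which shows that the ratio drops when these keratinocytes are depolarized. Direction must be withheld when that control stays flat or rises, and it can rise in the walled alga Prototheca wickerhamii. Here the alga is only the drug's intended target, the stained cells pass the control, and neither membrane damage nor drug fluorescence confounds the reading. We will therefore compare drug with vehicle within each run and interpret JC-1 conventionally, reporting a lower ratio as depolarization and a higher ratio as hyperpolarization.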